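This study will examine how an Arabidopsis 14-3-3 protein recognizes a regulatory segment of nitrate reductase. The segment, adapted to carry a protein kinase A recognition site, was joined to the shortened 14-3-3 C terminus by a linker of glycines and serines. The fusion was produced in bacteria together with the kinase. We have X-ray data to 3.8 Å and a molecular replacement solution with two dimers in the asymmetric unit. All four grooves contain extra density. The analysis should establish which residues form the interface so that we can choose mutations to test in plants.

Groove density in such crystals comes from whichever segment the kinase modified and 14-3-3 then captured. Protein kinase A can apparently phosphorylate a linker serine just before the motif's arginines. Read backwards, that segment resembles a normal site and may bind in reverse, with the phosphate on a residue about five positions early. Copying a known complex would hide this at 3.8 Å. Evidence for reversal is sparse and its frequency is unknown, so the intended site remains our first hypothesis, to be tested as follows.

1. We will list every serine and threonine in the tail, noting arginines two or three positions away on either side.

2. We will calculate maps before adding peptide, treating isolated peaks as possible sulfate.

3. We will locate the conserved C-terminal tryptophan of every nearby subunit, including symmetry mates, because tails often bind another dimer.

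4. We will measure from each tryptophan's alpha carbon to that of the bound residue. A candidate n positions later reaches at most about 3.5 × n Å, and ten positions suffice for normal binding. Long distances exclude early candidates, but short ones cannot exclude a looping tether.

5. We will trace the connecting density, count the residues it holds, and record which end of the groove it enters. This carries the most weight, because a continuous path too short for the intended site points to the linker.

6. We will build each feasible candidate in both directions and refine them identically, comparing omit density, connectivity, geometry and bulky side chains. Each groove will be judged separately.

7. We will determine phosphate number and location by mass spectrometry. Because phosphorylation does not prove binding, we will also replace the linker serines with alanine and look for changed density. Future linkers will contain no serine or threonine.

If the alternatives remain indistinguishable, we will model only the supported backbone and phosphate, report the assignment as ambiguous, and postpone choosing mutations.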